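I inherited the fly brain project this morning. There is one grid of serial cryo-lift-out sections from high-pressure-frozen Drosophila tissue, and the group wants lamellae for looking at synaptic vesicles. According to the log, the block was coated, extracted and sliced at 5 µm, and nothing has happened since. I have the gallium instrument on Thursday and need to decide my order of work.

Where will my polishing beam enter? It will hit freshly cut tops, which have no platinum. Their bumps would probably groove the leading faces even at low current, leaving me with gappy coatings and streaked lamellae.

So I'll lay down organometallic platinum on the tops first, for around 20 seconds. Then I can polish the faces through it at 1 nA and coat them for around 60 seconds.

Reports from elsewhere are mixed, and brain may behave differently from roots. I'll take one section to cryo-TEM and look for streaks starting at platinum gaps.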